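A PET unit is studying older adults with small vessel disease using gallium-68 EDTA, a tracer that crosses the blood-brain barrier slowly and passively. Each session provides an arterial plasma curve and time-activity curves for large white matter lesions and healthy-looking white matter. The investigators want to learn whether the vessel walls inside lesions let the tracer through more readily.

Most people would compare uptake slopes. But influx equals permeability P times surface S times plasma concentration Cp. Integrating without backflow and adding circulating tracer gives

C/Cp = PS × (∫Cp dt)/Cp + vp.

The slope thus mixes permeability with surface. Report plasma volume, vp, and repeated-measures regional contrasts with and without that covariate.

For cylinders of radius r, S is proportional to vp/r. Fewer, wider vessels therefore offer less surface per plasma volume, so a contrast erased by adjustment cannot exclude higher P. Laboratories disagree about lesion vp, so check its direction.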